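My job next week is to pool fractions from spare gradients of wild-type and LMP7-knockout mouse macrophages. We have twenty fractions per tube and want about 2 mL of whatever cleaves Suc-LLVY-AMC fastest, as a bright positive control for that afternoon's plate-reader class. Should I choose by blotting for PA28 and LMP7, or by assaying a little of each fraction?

A single rate can conceal different mixtures, since one component may stand in for another. These peaks can look normal without PA28, and replacement of LMP7 by β5 has unexplained, conflicting effects across labs. If I were trying to detect either loss, I'd need both blots and would check my preparation against knockouts.

But hidden composition only misleads someone who draws a conclusion about composition. The class needs fast cleavage of this very peptide, and any mixture that provides it will do. Whether the knockout comes out higher or lower, the assay ranks fractions by exactly the property we want.

I'll take the usual assay, then: 100 μM substrate for 30 minutes at 37°C, pooling the most active fractions until I have 2 mL.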